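It is easy to assume that a plasmid built for T7 polymerase must be silent in bacteria without that enzyme. Yet a high-copy one can produce more of a protein than the cell normally contains, possibly because the host polymerase reads the gene.

Similarly, a sugar mixture seems free of an interconverting enzyme once it has been filtered. Traces probably pass through and keep converting sugars, so the next enzyme tested gets credit for extra substrates. In both cases, a step expected to eliminate an activity is mistaken for proof that it has gone.

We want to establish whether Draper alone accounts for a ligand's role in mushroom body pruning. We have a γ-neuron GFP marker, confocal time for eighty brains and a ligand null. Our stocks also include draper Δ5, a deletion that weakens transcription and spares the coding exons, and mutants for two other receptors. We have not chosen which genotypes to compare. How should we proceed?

The convenient choice, Δ5, would repeat that assumption.

- Impaired transcription corresponds to the missing polymerase or the filter.
- Remaining Draper corresponds to the unexpected protein or the carried-over enzyme.
- An apparent second receptor corresponds to the apparent extra substrates.

Δ5 does retain protein, and most of its mushroom bodies prune normally. A coding null disrupts pruning with complete penetrance, so Δ5 alone would badly understate Draper's role.

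Begin with a verified protein null, and leave the other receptors for later. Delete the coding region or disrupt an essential exon common to all isoforms, then confirm protein loss in pupal brains. Divide the imaging among this null, Δ5, the ligand null and wild type, recording penetrance and severity, and follow up with rescue. Make double mutants only if the verified null is still milder than the ligand null.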